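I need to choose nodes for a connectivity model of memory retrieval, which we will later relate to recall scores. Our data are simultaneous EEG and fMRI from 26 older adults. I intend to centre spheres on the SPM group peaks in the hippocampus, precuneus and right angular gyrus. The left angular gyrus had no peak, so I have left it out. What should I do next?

Your node list is only valid if every candidate was analysed. Dimming from EEG equipment can push cortex out of SPM's automatic mask, and one affected participant is enough to eliminate a group peak. Your network would inherit that omission.

Calculate each candidate's coverage in the individual and group masks, and inspect the mean functional images wherever it falls short. For discarded tissue that still carries signal, rerun both levels with a lower intensity threshold and an explicit brain mask. Choose nodes after verifying the new coverage, and flag any region that remains unmeasurable.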